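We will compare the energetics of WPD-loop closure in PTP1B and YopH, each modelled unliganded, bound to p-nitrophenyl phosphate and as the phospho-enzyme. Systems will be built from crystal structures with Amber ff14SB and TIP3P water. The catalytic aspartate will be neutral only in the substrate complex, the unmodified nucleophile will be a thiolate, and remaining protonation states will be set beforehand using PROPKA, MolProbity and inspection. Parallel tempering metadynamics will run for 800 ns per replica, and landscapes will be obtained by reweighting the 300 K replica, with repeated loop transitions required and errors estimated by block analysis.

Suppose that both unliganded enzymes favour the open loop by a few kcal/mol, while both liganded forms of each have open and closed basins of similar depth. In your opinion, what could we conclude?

Reweighted metadynamics gives the relative free energies of loop conformations for the protonation states assigned. Repeated transitions and block errors indicate whether a shift of a few kcal/mol is resolved.

Closure could alter a pKa, most plausibly that of the catalytic aspartate, and each unit is worth at most about 1.4 kcal/mol. To erase the trend, however, proton exchange would have to favour closure in the free enzyme or opening in the liganded forms. The assignments follow the catalytic mechanism, and the unliganded and phospho-enzyme models share an anionic aspartate. Closure onto a negative phosphate would, if anything, encourage its protonation and stabilise the closed phospho-enzyme further. The trend also appears in the substrate complex, where the aspartate is neutral.

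I would therefore conclude that, in both enzymes, substrate binding and phosphorylation stabilise the closed loop by a few kcal/mol relative to the open one, leaving both conformations substantially populated. The loop remains free to open and close during catalysis. These similar equilibria do not imply similar loop rates or turnover numbers.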